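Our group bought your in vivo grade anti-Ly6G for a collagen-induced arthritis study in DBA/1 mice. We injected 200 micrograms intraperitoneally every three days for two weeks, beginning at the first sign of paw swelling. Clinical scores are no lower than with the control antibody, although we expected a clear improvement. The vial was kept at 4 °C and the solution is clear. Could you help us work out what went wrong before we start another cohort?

Most likely, depletion faded. Check these in order:

1. Neutrophils often rebound within a week as marrow output rises and mice develop anti-rat antibodies. Try 25 micrograms daily plus 50 micrograms of anti-rat kappa (MAR 18.5) on alternate days, or a mouse IgG2a version of anti-Ly6G.
2. Three-day gaps may be too long during inflammation. If counts recover between early doses, inject daily.
3. Treatment may have started too late. If depletion holds, begin around day 21, before swelling.
4. Monocytes can rise, particularly with the mouse IgG2a version, and might mask a benefit. Count CD115-positive cells per microliter of blood. If they rise, switch to a regimen you've verified leaves them stable.

To distinguish these, bleed a few arthritic mice on your current regimen and controls at baseline, 24 hours and before each dose. Count CD11b-positive, Ly6C-intermediate, high side scatter cells, because injected antibody masks Ly6G and mimics depletion. Also check any saved paws for neutrophils and monocytes. If neutrophil counts never fall, send us the lot number.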